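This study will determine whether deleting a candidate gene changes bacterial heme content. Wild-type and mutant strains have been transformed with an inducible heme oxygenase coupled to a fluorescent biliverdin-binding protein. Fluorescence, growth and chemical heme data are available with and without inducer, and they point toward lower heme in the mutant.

The primary outcome will be R, the mutant/wild-type ratio of chemically measured heme per unit biomass, in newly grown empty-vector cultures. Uninduced sensor strains will not substitute for them, because leaked oxygenase may consume heme and affect the genotypes unequally. Even a chemically confirmed deficit could become an increase without the sensor.

Matched induced and uninduced cultures will run in parallel. For each, we will estimate construct dependence as log R(sensor) − log R(empty vector), with confidence intervals from biological replicates. Pending those measurements, our conclusions will cover sensor-carrying cells only.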